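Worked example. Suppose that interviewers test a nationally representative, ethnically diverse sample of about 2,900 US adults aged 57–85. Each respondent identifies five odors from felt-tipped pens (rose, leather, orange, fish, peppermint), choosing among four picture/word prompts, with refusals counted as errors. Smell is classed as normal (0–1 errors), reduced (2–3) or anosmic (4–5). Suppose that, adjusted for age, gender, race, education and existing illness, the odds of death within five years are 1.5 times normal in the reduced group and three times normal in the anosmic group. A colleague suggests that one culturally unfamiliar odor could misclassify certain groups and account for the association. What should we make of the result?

I picture a respondent with a healthy nose who has never learned the smell of leather. The pen is uncapped, the odorant reaches her olfactory epithelium, and her receptors respond normally. She smells something, cannot name it, and guesses among four prompts, with at least a one-in-four chance of being right. Even if she refuses, she loses only one point. Moments later she meets orange, fish and peppermint with her nose working just as well, so the unfamiliarity does not carry over.

How far can that move her? With no other errors she is still normal, and with one other slip she becomes reduced. To be called anosmic, she must also miss at least three of the four odors she knows. One unfamiliar item can therefore blur neighboring categories, but it cannot carry an otherwise normal scorer into anosmia.

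Then I follow her through the next five years. Being mislabeled does nothing to her health, so she brings a normal smeller's mortality into the reduced group, which tends to weaken the association. To inflate it, people like her would have to die more often for reasons not captured by age, gender, race, education or illness. Broad racial categories could leave some such difference, but it would have to be enormous. As a rough illustration, even if these people made up a quarter of the anosmic group and almost none of the normal group, they would need around nine times the mortality to triple that group's rate. I find that implausible.

I would take the result as it stands: poorer odor identification predicts five-year mortality in a graded way, with about three times the adjusted odds in the anosmic group. An unfamiliar odor might nudge the 1.5 estimate, but it would not account for the pattern, and rescoring with each odor omitted in turn is an easy way to answer the colleague. The finding makes smell a marker of risk, without showing that losing it causes death.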